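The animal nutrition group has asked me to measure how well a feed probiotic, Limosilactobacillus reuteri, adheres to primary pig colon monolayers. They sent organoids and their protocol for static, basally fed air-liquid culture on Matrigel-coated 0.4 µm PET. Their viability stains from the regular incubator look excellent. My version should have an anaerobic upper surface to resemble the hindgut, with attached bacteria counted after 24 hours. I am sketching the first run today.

I could end up counting bacteria on bare plastic. Human colonic sheets on this support can look fine aerobically yet fall apart with anaerobiosis and probiotics. Pig cells may too, though that is unestablished. Moving to 8 µm PET alone would cost me confluence, so I'll activate it with plasma, aminosilane, and glutaraldehyde, gel collagen I on top, and dry it into a roughly 5 µm film before rinsing and applying Matrigel. Before trusting any adhesion count, I'll take both supports through the full challenge and map how much epithelium remains.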